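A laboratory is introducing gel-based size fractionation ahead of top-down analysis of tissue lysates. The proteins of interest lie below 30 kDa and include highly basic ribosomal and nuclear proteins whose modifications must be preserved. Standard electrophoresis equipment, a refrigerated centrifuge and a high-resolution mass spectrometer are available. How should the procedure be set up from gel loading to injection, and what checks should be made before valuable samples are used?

I would use SDS-PAGE with passive elution (PEPPI-MS), followed by detergent removal on spin filters and reversed-phase LC-MS. Cleanup needs the most care, since precipitation and anion exchange can both lose very basic proteins.

Prepare lysates with protease, phosphatase and deacetylase inhibitors, shear the DNA, and reduce at 50 to 60 °C for ten minutes. Load 20 to 50 µg per lane on a 1 mm, 12% Bis-Tris gel in MES buffer and run just far enough to resolve the prestained markers. Without fixing the gel, cut two to four fractions up to about 40 kDa, because basic proteins such as H1 migrate above their true mass.

Crush each slice and shake it for 10 to 20 minutes in about 250 µL of 100 mM ammonium bicarbonate with 0.1% SDS. Filter out the gel, then transfer to a 3 kDa ultrafiltration unit to retain small ribosomal proteins. Wash three or four times with fresh 8 M urea at 14,000 g and 20 °C, since cold precipitates SDS and heat promotes carbamylation. Follow with three bicarbonate washes and one of water, and recover with 0.1% formic acid.

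Inject about 0.5 µg onto a nanoflow C4 or PLRP-S column, using 5 to 60% acetonitrile in 0.1% formic acid over 60 to 90 minutes. Start at 120,000 resolution, with ETD or EThcD if available to preserve labile modifications.

Before using valuable samples, take spare lysate spiked with commercial histones through in triplicate, alongside a blank. Compare input, extracted gel, eluate, flow-through and final sample on a gel to locate losses. Compare processed and untreated standards by MS for added oxidation (+16 Da), carbamylation (+43), acrylamide (+71) and SDS (+266), and include a phosphoprotein to check modification survival. Proceed when protein ratios hold and replicates agree within about 20%.

If filters recover poorly, test precipitation the same way. Where histones matter, use 25% trichloroacetic acid and keep cold acetone for washing the pellet. Acetone added directly to this basic eluate can lose H1 and add +98 Da adducts, and methanol/chloroform/water can also lose histones. Ribosomal proteins may behave differently, so compare methods for them, and check any acid-labile modifications. If only basic proteins matter, acid extraction may let you skip the gel and SDS altogether.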